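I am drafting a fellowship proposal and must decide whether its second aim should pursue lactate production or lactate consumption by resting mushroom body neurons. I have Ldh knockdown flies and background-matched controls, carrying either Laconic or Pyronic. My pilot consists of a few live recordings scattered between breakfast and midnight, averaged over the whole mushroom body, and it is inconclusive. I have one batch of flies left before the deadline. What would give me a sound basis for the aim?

Spend that batch on brains fixed at a single circadian time. Both sensors still reveal relative resting differences after short, cold fixation, whereas recording live spreads your samples across the day.

1. Alternate genotypes while dissecting in PBS, and move each brain promptly into ice-cold 4% paraformaldehyde for 40 minutes.
2. Rinse, mount in one medium, and image that day with 458 nm excitation.
3. Remove background by linear unmixing, then compute YFP/CFP for the γ and α lobes separately, counting each brain once. Your whole-structure average could dilute a local effect.
4. Include spare brains incubated in 40 mM lactate or PBS before fixation. Unless lactate lowers the Laconic ratio, a negative result tells you nothing.

Binding reduces FRET in both sensors. Write the aim around production if knockdown raises the γ lobe Laconic ratio, lowers the Pyronic ratio and leaves the α lobes unchanged. That expected pattern suggests Ldh sustains a resting lactate pool, and the opposing shifts argue against a shared artifact. The evidence base is narrow and concerns steady-state levels, so propose live imaging for any flux measurements.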